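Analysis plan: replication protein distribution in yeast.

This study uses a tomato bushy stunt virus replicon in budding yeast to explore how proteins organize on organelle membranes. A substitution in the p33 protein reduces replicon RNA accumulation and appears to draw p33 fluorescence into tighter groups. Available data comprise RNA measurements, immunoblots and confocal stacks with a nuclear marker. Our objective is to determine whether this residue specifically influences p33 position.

A replication protein's distribution can depend on how much replication is occurring. Our primary comparison will therefore be with two functionally unrelated mutants, matched for replicon RNA and p33 levels at imaging and examined alongside wild type. Punctum-to-nucleus distances will be summarized per cell across independent cultures. We will reject reduced replication as the sole explanation only if the test mutant differs while the controls resemble wild type. Expression without the replicon will be supplementary, since either outcome may differ during replication. Supporting evidence, from hepatitis C, varies among laboratories, so we will check both conditions in yeast.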